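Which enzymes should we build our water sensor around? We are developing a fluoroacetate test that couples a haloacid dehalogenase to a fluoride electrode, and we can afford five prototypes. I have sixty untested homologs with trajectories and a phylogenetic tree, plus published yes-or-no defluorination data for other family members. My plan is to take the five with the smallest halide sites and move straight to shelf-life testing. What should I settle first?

First settle whether they defluorinate. Neither simulated pocket size nor clade reliably tells you, and specificity partly lies outside the active site, notably in the C-terminus. Align your candidates with the published positives and negatives, keeping the ends, one-hot encode the variable columns, and train a random forest on the known outcomes. Check it on withheld sequence clusters against a nearest-homolog guess. If it holds up, choose four diverse high scorers and one lower scorer. The approach is only lightly validated, so measure fluoride release from fluoroacetate before building any sensor.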